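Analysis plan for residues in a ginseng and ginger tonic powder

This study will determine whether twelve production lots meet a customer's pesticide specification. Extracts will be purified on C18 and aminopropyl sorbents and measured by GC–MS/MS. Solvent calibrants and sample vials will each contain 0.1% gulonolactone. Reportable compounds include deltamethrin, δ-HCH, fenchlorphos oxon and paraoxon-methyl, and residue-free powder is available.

Herbal extracts can yield about half the solvent-standard response for paraoxon-methyl and fenchlorphos oxon, even when both solutions contain gulonolactone. Uncorrected readings therefore cannot be presumed conservative. The protectant may drive this suppression in matrix while aiding deltamethrin and δ-HCH. Because support is sparse, we will test our own powder, spiking triplicates at the limit before extraction and measuring with and without protectant. Each compound will use conditions giving 70–120% of the equivalent standard's response and RSD within 20%. Otherwise, lot decisions will await matrix-matched calibration verified by an independent spike.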